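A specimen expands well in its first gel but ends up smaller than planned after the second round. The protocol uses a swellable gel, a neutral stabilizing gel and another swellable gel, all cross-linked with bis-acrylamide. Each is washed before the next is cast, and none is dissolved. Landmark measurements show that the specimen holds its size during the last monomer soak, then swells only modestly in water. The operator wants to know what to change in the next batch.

Between castings, agitate the gel gently in 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C. Follow with two 30-minute water washes, at 37 °C and then room temperature. Treat both the first and stabilizing gels. Each carries unreacted vinyl groups that washing cannot remove and that can bond it to the next network, restricting swelling. Radicals consume these groups. The benefit varies, so include an untreated control. If swelling stays poor, check the sodium acrylate before reducing cross-linker, which can destabilize gels.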